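Dear student,

Gene-finding software is meant to list every gene in a genome. Yet in certain methane-consuming microbes, it can list one copy of a gene where two exist, because the second runs off the end of an assembled stretch of DNA and goes unrecognised. Any search for one expected form risks calling the others absent. Keep that in mind as we turn to your plan.

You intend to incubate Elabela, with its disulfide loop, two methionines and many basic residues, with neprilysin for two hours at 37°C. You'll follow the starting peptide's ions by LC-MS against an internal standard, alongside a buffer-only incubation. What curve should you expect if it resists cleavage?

Your ion list, like the software, accepts one description of its target. Peptide with an oxidized methionine is the skipped copy, present but 16 Da too heavy to register. Since that form can approach half the total in two hours, your curve could fall to around 60% without any cutting.

Oxidized full-length Elabela belongs in the uncleaved total. Find its ions in full scans of your first and last samples, checking for one and two extra oxygens, and then record them at every time point. The buffer-only tube can't substitute, as the enzyme preparation may influence oxidation. Sum the unmodified and oxidized areas, normalize to your standard, and fit a decay only if that sum falls.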